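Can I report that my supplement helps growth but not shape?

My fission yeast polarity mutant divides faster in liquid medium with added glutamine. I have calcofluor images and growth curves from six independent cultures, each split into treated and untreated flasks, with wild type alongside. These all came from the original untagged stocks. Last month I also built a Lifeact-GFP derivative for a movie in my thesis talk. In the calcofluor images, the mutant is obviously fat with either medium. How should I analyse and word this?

Go ahead with a standard paired comparison, and report the negative result if the interval is tight enough.

There is a situation in which I would hold off. Lifeact-GFP expressed during growth can partly correct an actin mutant's shape, which may leave a treatment with little visible effect. Measurements made in such a strain need comparing with untagged cells before anyone interprets them. Yours already come from untagged stocks. The derivative you built for the movie contributed nothing to them, so it requires no extra controls here.

1. Hide the sample names and measure width at the septum, applying the same inclusion rules to every image. Score septum curvature, septum number and staining intensity separately, since they need not move together.

2. Calculate one mean width per flask. Your sample size is six cultures, however many cells you measured.

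3. For each mutant culture, subtract the treated mean from the untreated mean. A positive difference means that glutamine narrowed the cells.

4. Average the six differences and calculate their standard deviation. The 95% confidence interval is the mean ± 2.571 × SD/√6.

5. Compare the upper limit with the gap between untreated mutant and wild type. If it is a small fraction of that gap, you have excluded substantial correction. If it covers much of the gap, call the result inconclusive, because a nonsignificant test alone does not establish absence of an effect.

6. Analyse doubling times with the same pairing and plot them beside the widths. Having both from the same flasks shows that the supplement was helping under the conditions you imaged.

Assuming the interval is narrow and includes zero, write that glutamine improved growth without detectably reducing width at this dose in this medium, and give the estimate and its limits. Describe the other septum scores individually. That is a sound finding, because clearly defective cells can grow faster while remaining misshapen.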